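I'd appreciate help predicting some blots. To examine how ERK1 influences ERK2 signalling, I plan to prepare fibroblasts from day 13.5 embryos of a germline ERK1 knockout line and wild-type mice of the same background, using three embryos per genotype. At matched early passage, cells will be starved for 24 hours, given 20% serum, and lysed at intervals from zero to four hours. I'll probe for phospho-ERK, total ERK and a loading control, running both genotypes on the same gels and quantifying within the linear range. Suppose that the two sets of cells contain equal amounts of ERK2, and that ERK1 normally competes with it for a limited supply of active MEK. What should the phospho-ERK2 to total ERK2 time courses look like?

The phospho-ERK2 to total ERK2 ratio should be higher in the knockout cells after serum addition. Both genotypes should start low, peak at roughly 5–15 minutes and decline over the following hours. Expect the knockout curve to peak higher and remain above wild type while MEK stays active, with the gap narrowing as the signal fades.

In wild-type cells, the limited active MEK is shared between two substrates. Removing ERK1 leaves more available to ERK2, and since ERK2 amounts are equal, a larger fraction becomes phosphorylated. ERK2 is usually the more abundant isoform in fibroblasts, so the increase should be modest, as a rough estimate twofold or less. The signal may stay detectable for longer because it is higher, but phosphatases and negative feedback will still bring it down.

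You might wonder whether a line that has always lacked ERK1 has adapted to its absence. The most obvious compensation would be extra ERK2, which your equal levels exclude. To erase the predicted difference, the cells would instead need to lower MEK activity or raise phosphatase activity enough to cancel ERK2's gain. There is little reason to expect that, since the gain mostly replaces the missing ERK1 signal and leaves total ERK output near normal. Adaptation therefore doesn't change the prediction, and matched background and early passage limit unrelated drift.

On the blots, wild-type lanes will show ERK1 at 44 kDa and ERK2 at 42 kDa. Knockout lanes will lack the upper band with both antibodies, with an unchanged total ERK2 band and a stronger phospho-ERK2 band. Quantify the 42 kDa band alone, treat each embryo as one replicate, and plot both genotypes on a common scale so that the difference in height is preserved.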